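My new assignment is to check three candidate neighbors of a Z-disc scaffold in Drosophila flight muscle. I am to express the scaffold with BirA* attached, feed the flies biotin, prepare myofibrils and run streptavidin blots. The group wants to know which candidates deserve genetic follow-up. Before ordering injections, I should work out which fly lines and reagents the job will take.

Saying yes will be easy. If the scaffold fusion reaches the Z-disc and labels a candidate clearly above a ligase-only line, that candidate goes forward.

Saying no is harder. I'm tempted to drop the palest band, but that would fail for Dictyostelium γ-tubulin. In isolated centrosomes it is pale whether BirA* is on it or on neighboring CDK5RAP2, although its own fusion labels CDK5RAP2 intensely. I can't assume fly muscle does the same, but I can't equate pale with distant either.

The main thing to budget for, then, is an extra line for each doubtful candidate, with BirA* on the candidate itself. I'll check its localization, then run it beside the scaffold line and the control. I also need antibodies to both proteins so I can tell their bands apart. A weak band from the new fusion won't bother me if it labels its neighbors.

If it labels nothing above background, I'll check expression, ligase activity and the biotin feeding. If it labels only other proteins, the pair stays open for a different assay. If it sits correctly and labels the scaffold above background, I'll recommend it for the genetics.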